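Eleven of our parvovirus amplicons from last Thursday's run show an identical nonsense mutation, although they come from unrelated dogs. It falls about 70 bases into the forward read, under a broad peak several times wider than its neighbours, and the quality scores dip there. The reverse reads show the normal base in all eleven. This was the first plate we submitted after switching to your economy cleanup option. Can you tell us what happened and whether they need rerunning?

This is almost certainly a dye blob rather than a mutation. Leftover dye terminators often run as a broad peak around base 70 and cause a miscall, and the economy cleanup most likely left more behind. The normal reverse reads support that.

You don't need reruns wherever the reverse read is clean across that position. Mask the affected forward bases and use the reverse call, noting the edit. Check the same stretch of the plate's other traces too, including around base 70 of the reverse reads.

If you need confirmation on both strands, or any reverse trace is ambiguous, send us the sample names for resequencing with the standard cleanup. Your existing amplicons will do. For future plates, use standard cleanup or primers at least 120 bases from anything important.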